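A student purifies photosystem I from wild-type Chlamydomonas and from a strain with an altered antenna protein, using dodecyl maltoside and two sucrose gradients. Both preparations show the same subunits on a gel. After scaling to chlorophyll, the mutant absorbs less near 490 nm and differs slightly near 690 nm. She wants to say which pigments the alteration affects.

**Does the dip establish that the mutant complex lacks a carotenoid?**

No. Loose carotenoid can survive two gradients in unequal amounts, and a wild-type surplus mimics loss at 350–520 nm.

**What should she do next?**

She should run both samples side by side through another gentle sucrose gradient, collect matching bands, remeasure and rescale. Then she should overlay the old and new mutant-minus-wild-type spectra.

**Which features might belong to integral pigments?**

Only those that keep their shape and size qualify. If the dip disappears while the red feature holds, it came from loose pigment.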